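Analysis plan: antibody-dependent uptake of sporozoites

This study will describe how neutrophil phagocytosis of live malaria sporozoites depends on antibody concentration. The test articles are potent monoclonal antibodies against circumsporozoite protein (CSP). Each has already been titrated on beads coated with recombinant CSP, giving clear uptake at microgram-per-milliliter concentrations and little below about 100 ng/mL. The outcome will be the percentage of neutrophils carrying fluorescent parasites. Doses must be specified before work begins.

We will test 125, 25, 5, 1, 0.2 and 0.04 ng/mL at a fixed volume and parasite count, placing the highest dose near the bead detection floor. Beads can greatly understate potency, and live sporozoites may be taken up robustly at a few ng/mL. Reusing the bead range would therefore probably miss the rising part of the curve.

Because this range rests on limited evidence, the first run will check it. Uniformly high uptake relative to no-antibody wells will prompt further dilution. Uptake still rising at the top will prompt higher doses, with viability monitored.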